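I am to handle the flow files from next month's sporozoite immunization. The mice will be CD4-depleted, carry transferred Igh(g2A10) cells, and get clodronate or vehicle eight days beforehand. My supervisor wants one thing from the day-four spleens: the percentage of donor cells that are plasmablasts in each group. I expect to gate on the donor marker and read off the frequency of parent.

Clodronate makes me pause, because in this kind of mouse it can leave far fewer splenic B cells overall, even after eight days. Labs don't all find that, so if I were judging priming from cells per spleen, I would check our own totals and divide by them if they were down.

But I'm being asked for a fraction of the donor population. Its numerator and denominator come from the same spleen, and dividing each by total B cells would hand me back the same fraction. Say a mouse had 800 plasmablasts among 4,000 donor cells, which is 20%. Losing three quarters of everything would leave 200 among 1,000, still 20%. The figure moves only when the mix of donor cells changes, and that is exactly what my supervisor wants to see. I don't need to know why a pool might shrink to answer this.

I'll gate live, single donor cells, calculate 100 × plasmablasts ÷ all donor cells for each mouse, and compare the two groups as planned.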